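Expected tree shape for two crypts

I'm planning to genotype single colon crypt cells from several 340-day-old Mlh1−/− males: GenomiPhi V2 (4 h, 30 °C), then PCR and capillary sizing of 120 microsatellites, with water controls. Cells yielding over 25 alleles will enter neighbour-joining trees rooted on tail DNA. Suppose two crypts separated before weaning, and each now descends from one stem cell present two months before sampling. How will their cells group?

Let's draw the true history first. The crypts split before about day 21, and each crypt's latest common ancestor lived around day 280. That gives us roughly 260 days of mutations shared within each crypt, followed by at most 60 days of divergence among its cells. Without Mlh1, microsatellites slip often enough to mark those long stems well.

Now we follow the handling. GenomiPhi and PCR can both introduce slippage, and capillary sizing can miscall a stutter peak. Water controls won't reveal this. However, these errors are mostly independent between cells, so they lengthen terminal branches. They would have to overwhelm months of shared mutations to erase the grouping, which is unlikely here.

Amplification also drops alleles. Two cells barely passing the 25-allele threshold may share few scored loci, so we could misplace an occasional sparse cell. That should not dissolve groups of well-covered cells.

Finally, the tail is also repair-deficient, so is it a fair root? Bulk tail DNA averages many lineages and should remain close to the zygote's genotype. A small offset would alter the stem lengths without mixing the crypts.

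We therefore expect two separate clades within a mouse, one per crypt, each on a long stem, with the stems diverging near the root. Cells will be much closer to their crypt mates than to cells of the other crypt. Branching within each clade will be poorly resolved, and amplification noise may make its common ancestor look older than two months.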